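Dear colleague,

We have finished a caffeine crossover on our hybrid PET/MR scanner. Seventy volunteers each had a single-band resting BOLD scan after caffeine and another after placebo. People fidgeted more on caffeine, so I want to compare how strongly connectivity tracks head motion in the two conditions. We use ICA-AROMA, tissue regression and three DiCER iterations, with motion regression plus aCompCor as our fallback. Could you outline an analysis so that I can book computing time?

Book enough time to denoise all the scans about ten times. ICA begins from a random guess, and DiCER amplifies the resulting differences. Seventy people will not average this away, and pairing will not cancel it, because every scan gets its own decomposition. A single round could suggest a caffeine effect that disappears on reprocessing.

1. Settle the participant list, minimal preprocessing, parcellation and DiCER settings, and leave them alone between rounds.

2. Apply ICA-AROMA to each scan with ten different seeds, and save them. Compare the decompositions to make sure that a cache or default seed has not produced copies.

3. Continue each round independently through tissue regression, DiCER, filtering and connectivity. Derive all tissue signals and DiCER regressors afresh. This is essential for capturing the amplification.

4. Within each round and condition, correlate every edge with mean framewise displacement across volunteers. Reduce these QC-FC values to a signed mean and a median absolute value, and calculate caffeine minus placebo. Never combine connectivity across rounds first.

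5. Report the mean, lowest and highest value for each summary and difference. Divide the standard deviation by the square root of the number of rounds, and add rounds until this error is small against the difference of interest. Anyone processing once still faces the whole spread.

6. Run your deterministic fallback once. If it scores within the DiCER range, say that neither wins consistently.

7. For sampling uncertainty, bootstrap volunteers, keeping both sessions and all pipelines together, and recompute the round-averaged differences.

8. In every round, check the rank correlation of QC-FC with inter-regional distance and a measure of retained signal, such as known network structure. Compare one to five DiCER iterations, as more can be harmful. Repeat your eventual caffeine connectivity contrast in every round too.

Be prepared for signed means to move by something like 0.1. The evidence is narrow and does not cover your design, so rely on the ranges from step 5.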